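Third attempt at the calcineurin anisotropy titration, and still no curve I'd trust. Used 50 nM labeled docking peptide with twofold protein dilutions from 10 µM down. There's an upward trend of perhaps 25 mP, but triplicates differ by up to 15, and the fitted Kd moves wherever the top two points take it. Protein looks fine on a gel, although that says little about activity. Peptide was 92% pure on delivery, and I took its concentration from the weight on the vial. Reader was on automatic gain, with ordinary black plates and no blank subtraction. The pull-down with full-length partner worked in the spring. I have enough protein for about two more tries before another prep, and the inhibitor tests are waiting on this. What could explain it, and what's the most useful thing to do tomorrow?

My best bet is that noise is hiding an incomplete curve. Calcineurin docking peptides often bind at micromolar to tens of micromolar, so 10 µM may not approach saturation, and 15 mP of scatter makes any fit meaningless.

Tomorrow I'll fix the scatter before spending protein:

1. The peptide may be dim, sticking or poorly soluble with its dye. I'll spin the stock, look for a colored pellet and read 10 to 200 nM alone, comparing my plates with nonbinding ones, with and without 0.01% Tween 20. I'll spin out bubbles, fix the gain and subtract blanks from both channels, aiming for ten times background and a standard deviation below 3 mP.
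2. The stock may be weaker than assumed, since vial weight includes salt and water. I'll check dye absorbance, though this affects signal rather than Kd.
3. Once that's tight, I'll test the range with one duplicate titration in 20 µL wells, from 50 µM if the protein concentrates cleanly. I'll spin the stock, match buffers and include protein-only blanks.
4. I'll add excess unlabeled peptide, if available, to a high point. Reversal supports specific binding, while persistence suggests aggregation or dye sticking.

If the peptide proves weak or insoluble, I'll label a tighter, soluble ligand for the same site, such as PVIVIT if mine is a PxIxIT motif, so the assay needs less protein. My own peptide, unlabeled, must displace it, and I'll confirm inhibitors against the real partner by pull-down.

A small, saturating shift would suggest a mobile dye that needs moving. If the curve stays flat, I'll repeat the pull-down with this batch before making more. Inhibitor tests can start once I have a displaceable window of roughly 50 mP or more.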